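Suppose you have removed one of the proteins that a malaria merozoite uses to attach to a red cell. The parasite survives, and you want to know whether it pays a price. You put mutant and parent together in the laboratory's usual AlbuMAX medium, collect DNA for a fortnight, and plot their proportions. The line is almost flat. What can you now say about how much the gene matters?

A selection coefficient describes a genotype in a particular environment, and the medium supplement is part of that environment. A ligand knockout whose cost is barely visible in AlbuMAX can pay many times as much in human serum. Your flat line therefore speaks only for AlbuMAX, and extra replicates will not change that.

So run both media side by side. Divide one base, adding 0.5% AlbuMAX II to one part and 10% compatible, non-immune serum to the other. Grow each line alone in each for two cycles, so that the shock of switching is not counted as a cost. Then mix synchronized rings equally in replicate wells, using the same red cells throughout, and sample from mixing through seven cycles. Plot the log odds of the mutant against cycle number. The negative of the slope is your cost. Report one for each medium, and test whether the slopes differ.

We do not know the mechanism, and few ligands have been examined this way. Serum will not always be the harsher condition, and neither medium tells you fitness in a patient.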